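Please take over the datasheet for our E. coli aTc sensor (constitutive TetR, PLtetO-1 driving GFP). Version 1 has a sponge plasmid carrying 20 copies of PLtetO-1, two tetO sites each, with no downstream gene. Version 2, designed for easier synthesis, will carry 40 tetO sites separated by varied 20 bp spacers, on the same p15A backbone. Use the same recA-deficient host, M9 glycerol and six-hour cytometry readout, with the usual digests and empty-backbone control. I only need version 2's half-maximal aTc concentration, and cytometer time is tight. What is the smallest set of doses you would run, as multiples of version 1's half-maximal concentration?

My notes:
Both versions have forty operators on p15A, so my starting guess is an unchanged midpoint, which would tempt me to run three closely spaced doses. Host, medium and readout time all match, leaving little reason for aTc uptake or GFP maturation to shift. Repeat loss could change capacity, but the recA-deficient host and digests already cover that reasonably well.

Spacing gives me a little more pause. The operators in PLtetO-1 sit close together, whereas version 2 separates them by 20 bp of varied sequence. TetR dimers bind largely independently, though, and both layouts should accommodate them, so I expect only a modest effect from geometry.

The larger change is that version 1 also carries twenty strong promoters. Having no downstream gene does not stop them binding RNA polymerase or firing. As aTc frees the operators, polymerase can compete with TetR for rebinding and transcribe through neighbouring sites. Transcription running into the backbone could also alter p15A copy number or burden the cells. Version 2 loses all of this, so equal site counts need not mean equal TetR sequestration, and neither a digest nor the empty backbone tells me the size of the gap. Bare operators probably make the better sponge, leaving less free TetR and lowering the aTc requirement. Copy number could move either way, however, so I need some coverage above the old value too.

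A narrow bracket risks landing entirely on the upper plateau and costing a second session. I also need version 2's own floor and ceiling, because a stronger sponge may raise the leak and move the halfway fluorescence. I will run six doses: zero, 0.1, 0.3, 1 and 3 times version 1's half-maximal concentration, plus 20 times for saturation. Threefold steps will give a fairly coarse estimate, which I will quote with its bracketing doses. I am only moderately sure that the shift will be downward, but fairly confident this range will catch it.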